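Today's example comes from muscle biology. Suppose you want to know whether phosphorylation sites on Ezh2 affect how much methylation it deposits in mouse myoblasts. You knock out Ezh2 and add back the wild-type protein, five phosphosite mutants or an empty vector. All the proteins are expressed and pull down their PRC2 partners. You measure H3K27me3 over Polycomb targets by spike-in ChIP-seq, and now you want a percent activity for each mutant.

The customary move is to subtract the empty vector, but that can remove background your mutants never had. Myoblasts also make Ezh1, which uses the same partners. This paralog can rise when Ezh2 disappears and fall again when Ezh2 comes back, active or not. So the unrescued cells may be getting help that the rescued cells have lost. If that help were worth a fifth of the true range, a mutant with 40% activity would read as 25%.

Instead, define zero with knockout cells rescued by catalytically dead Ezh2. Choose an active-site substitution away from binding surfaces, run it in parallel at matched, near-endogenous expression, and verify that it assembles. Within each replicate, take mutant minus dead, divide by wild type minus dead, and multiply by 100.

Now, the evidence comes from one human cell line, and the link to EZH1 is a correlation. So blot Ezh1 in every arm and plot empty vector on your new scale. If it lands on zero, either baseline will serve in your myoblasts.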